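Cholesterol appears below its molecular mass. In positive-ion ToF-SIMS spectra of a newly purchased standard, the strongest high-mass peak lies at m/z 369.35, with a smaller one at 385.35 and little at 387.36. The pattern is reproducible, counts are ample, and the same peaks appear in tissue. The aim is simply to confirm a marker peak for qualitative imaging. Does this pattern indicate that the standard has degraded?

No, this is the normal positive-ion spectrum of cholesterol. The protonated molecule readily loses water during ionisation, so little survives at m/z 387.36 and most appears as [M+H-H2O]+ at 369.35. The smaller peak at 385.35 is [M-H]+, which is also characteristic of intact cholesterol. Substantial oxidation would instead give prominent oxysterol peaks, for example near 383.33 and 401.34.

Use 369.35 as the marker, and confirm the assignment by checking that 385.35 follows the same distribution in tissue. Cholesteryl esters also give 369.35, so in ester-rich samples such as adrenal cortex or atherosclerotic plaque, the map represents both free and esterified cholesterol.

The standard is fit for use. Store it sealed and dark at -20 °C, and keep this spectrum as a reference for later runs.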